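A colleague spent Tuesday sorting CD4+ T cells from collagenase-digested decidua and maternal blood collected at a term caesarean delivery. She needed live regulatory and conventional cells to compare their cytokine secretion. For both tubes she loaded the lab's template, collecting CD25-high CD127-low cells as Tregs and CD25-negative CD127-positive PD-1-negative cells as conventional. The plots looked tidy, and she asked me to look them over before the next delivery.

Her CD25/CD127 gating suits blood, but some decidual Tregs express CD127 and would have gone to waste. For decidua, she should add CD26 and collect CD25-high CD26-low cells whatever their CD127 level. Her conventional gate also favours resting cells. She should widen it to CD25-low/intermediate, leave a gap below the Tregs and drop the PD-1 restriction, since PD-1-high FOXP3-negative cells are probably conventional effectors. Evidence is limited and differs between labs, so she should stain fixed spare cells for FOXP3 and Helios and compare both Treg gates for purity and recovery.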